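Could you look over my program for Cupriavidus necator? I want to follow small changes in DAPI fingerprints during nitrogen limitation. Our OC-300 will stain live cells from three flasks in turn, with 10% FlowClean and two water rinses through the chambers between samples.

Start with 1% FlowClean in ultrapure water throughout the fluid path, keeping both rinses. Your 10% wash slightly shifts Kocuria rhizophila fingerprints on that sampler, and if residual protease is to blame, Cupriavidus could be affected too. The 1% wash avoids that shift and cleans comparably, leaving about 1–4% carryover.

Using one split culture, alternate samples and blanks under water, 1% and 10% washes. Divide background-subtracted blank concentrations by the preceding sample's to get carryover. Go with 1% if it cleans about as well as the best and its fingerprints match water's.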